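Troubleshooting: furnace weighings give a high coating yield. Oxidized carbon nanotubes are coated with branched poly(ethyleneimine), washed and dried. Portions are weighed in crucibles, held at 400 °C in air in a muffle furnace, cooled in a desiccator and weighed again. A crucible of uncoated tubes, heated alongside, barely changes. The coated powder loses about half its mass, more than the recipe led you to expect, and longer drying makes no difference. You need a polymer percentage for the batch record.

The support is combustible, and its stability was tested only without the coating. Oxidized tubes carrying a polyamine appear to burn with it at temperatures that bare tubes survive. A furnace weighing, like a thermobalance, counts this carbon as polymer, so the result can be two or three times too high. Neither the blank nor an extra crucible of polymer reproduces the interaction.

Remedy: determine the loading from nitrogen.

1. Take unheated powder, wash away free polymer and any nitrogenous reagents or solvents, and dry it well.
2. Obtain CHN analyses of this powder, the starting oxidized tubes and the exact polymer used.
3. From the nitrogen mass percentages, calculate polymer wt% = 100 × (N_coated − N_tubes)/(N_polymer − N_tubes). The remainder is nanotubes.

The nitrogen increase must clearly exceed replicate scatter, and binding must leave the polymer's composition unchanged.

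Early burning is inferred from limited evidence, so check whether your furnace loss far exceeds the calculated polymer plus the tubes' expected loss. Do not rescale old results by a fixed factor. Without nitrogen data, record only the mass loss.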